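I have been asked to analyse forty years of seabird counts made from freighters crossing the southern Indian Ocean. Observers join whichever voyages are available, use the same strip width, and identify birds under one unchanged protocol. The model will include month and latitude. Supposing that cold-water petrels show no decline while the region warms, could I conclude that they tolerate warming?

A change in counting method is the obvious objection, but the protocol is constant.

I am less easy about a field of view that nobody has anchored. When it slides, early and late observations concern different places, and their difference can cancel a real trend. In growing minipigs, a skull opening gradually frames different cortex, so labelled sites seem to vanish when they are merely under bone.

The voyages are my opening onto the ocean. If they have slid toward colder longitudes, steady counts might mean only that observers kept meeting cool water. I would be claiming tolerance of warming that those birds never faced.

I don't know that this happens here. But open North Atlantic plankton recorder locations can stay flat or cool while their provinces warm, despite latitude and month terms, probably because routes change. So I will fit month, centred latitude and year to one gridded temperature product, once for the surveyed cells and months, weighted like my counts, and once for the full region. I will compare slopes and intervals. Unless the surveyed water warmed too, I can report only stable counts along these voyages.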